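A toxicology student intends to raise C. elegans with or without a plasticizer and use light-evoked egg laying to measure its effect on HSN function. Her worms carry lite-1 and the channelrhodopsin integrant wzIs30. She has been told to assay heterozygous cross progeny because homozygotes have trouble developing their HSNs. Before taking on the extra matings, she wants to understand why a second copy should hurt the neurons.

Question 1. Why do two copies cause trouble?

The cause is unknown. Excess expression is one possibility, and a recessive mutation at or near the insertion site is another. What is seen is that some homozygotes have abnormal HSNs and a small percentage are visibly egg-laying defective, while heterozygotes' HSNs look normal. This is bench experience and has not been backed by counts.

Question 2. Must she identify the cause before choosing a remedy?

No. A heterozygote has half the transgene dose and also carries a normal copy of the insertion region, so the same cross addresses either explanation. One copy still evokes laying reliably in controls.

Question 3. Why not simply use the same homozygous stock in both treatments?

The side effect cancels only if it is equal with and without plasticizer, which she cannot assume. Otherwise, transgene-related damage could be read as impaired signaling. For every replicate, she should freshly mate homozygous wzIs30 males to nontransgenic hermaphrodites, both in the lite-1 background, and assay the fluorescent daughters from each treatment.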